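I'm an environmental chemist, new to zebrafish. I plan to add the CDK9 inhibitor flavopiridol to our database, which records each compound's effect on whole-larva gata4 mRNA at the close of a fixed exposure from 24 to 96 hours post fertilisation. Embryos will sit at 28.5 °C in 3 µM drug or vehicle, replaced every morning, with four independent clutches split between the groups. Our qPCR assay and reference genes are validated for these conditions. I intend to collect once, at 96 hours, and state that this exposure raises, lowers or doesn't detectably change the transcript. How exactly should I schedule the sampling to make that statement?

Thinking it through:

The first thing I wonder is what the larvae do to the dose. They hatch, grow and develop a working liver during your window, so uptake and metabolism may change, and the bath could weaken between renewals. Because CDK9 inhibition acts quickly and is reversible, gata4 mRNA shortly after fresh drug might differ from its level a day later. That would matter if you were claiming sustained repression or an effect at constant internal concentration. Your entry describes the end of a defined renewal regimen, though, so any depletion or rebound belongs to the result. You just need a consistent interval since the last change.

Could treated larvae be delayed, or have proportionally less heart and gut tissue? They could, and that would complicate a claim about direct regulation, but whole-larva abundance would still have changed. A general transcription inhibitor could also shift the reference genes, which your validation covers. Splitting each clutch handles parental differences, and collecting its two groups together makes age and time of day unlikely to bias the comparison.

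I'm therefore confident that your single collection supports the statement. Time fertilisation for each clutch, and use equal numbers of embryos in equal volumes. For fertilisation at 09:00 on Monday, start exposure at 09:00 on Tuesday, renew drug and vehicle at 09:00 on Wednesday and Thursday, and collect at 09:00 on Friday without another renewal. Take equal-sized pools, process each clutch's pair back to back, alternating which goes first, and aim to have everything euthanised and frozen or lysed within about half an hour.

Analyse the four paired differences in normalised Cq, and report the fold change with its confidence interval as raised, lowered or not detectably changed at 96 hours. Go ahead as planned, with no extra time points.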